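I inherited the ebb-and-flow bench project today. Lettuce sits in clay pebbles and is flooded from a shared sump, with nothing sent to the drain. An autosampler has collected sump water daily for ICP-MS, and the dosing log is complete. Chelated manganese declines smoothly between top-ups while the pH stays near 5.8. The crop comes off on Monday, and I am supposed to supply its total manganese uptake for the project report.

That smooth curve tells me how much manganese left the water, but no amount of instrument precision tells me where it went. In closed systems the plants may contain all of it or less than half, even with a chelate at this pH. I have no budget for these benches or pebbles, so I cannot place us within that range.

I therefore need Monday's plants. I will split them into young leaves, mature leaves and roots, record dry weights, and have each fraction analyzed. Uptake will be the sum of dry mass times concentration, scaled to the bench. The roots need their own measurement because they may hold very little of any shortfall.

Next I will add uptake to the manganese still dissolved and divide by all measured inputs, then repeat for several other nutrients. If those reach 90 to 110% and manganese is low, I will list the remainder as unaccounted for, without claiming a cause.

Should the tissue work fall through, the report will say "at most" the depleted amount. Halving it would just be a guess.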